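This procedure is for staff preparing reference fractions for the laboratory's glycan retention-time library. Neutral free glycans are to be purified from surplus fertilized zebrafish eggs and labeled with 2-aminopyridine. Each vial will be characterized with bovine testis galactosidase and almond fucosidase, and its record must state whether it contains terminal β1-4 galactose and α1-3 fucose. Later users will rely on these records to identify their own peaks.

1. Never certify absence from an unshifted peak alone. Egg glycans assigned a Galβ1-4Gal cap can resist both enzymes. The evidence includes no quantitative measurements, but a false negative would spread to every library user.
2. Obtain an LC-MS composition for each vial. Mark hexoses exceeding the core and one galactose per antenna as possible caps, because mass cannot identify sugars or linkages.
3. Test both enzymes on an authentic capped, fucosylated glycan, with Galβ1-4GlcNAc and Lewis x controls. Those controls show only that the enzymes are active. If a marked fraction substitutes for the standard, its resistance is inconclusive.
4. Incubate overnight at 37 °C with 5 mU of galactosidase or 4 U of fucosidase. Add tubes with tenfold enzyme, bearing in mind that this is an unproven remedy.
5. Count losses by MS, and accept conditions only if the capped antenna is cut. Digestion of another antenna also causes a shift.
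6. Certify absence only with accepted conditions or independent evidence, such as NMR. Label every other undigested vial "resistant, unresolved".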